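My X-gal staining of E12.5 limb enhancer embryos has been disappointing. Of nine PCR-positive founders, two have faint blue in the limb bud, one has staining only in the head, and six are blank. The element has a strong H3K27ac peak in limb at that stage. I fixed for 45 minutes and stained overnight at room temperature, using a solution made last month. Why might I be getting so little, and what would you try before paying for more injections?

I suspect understaining of a modest enhancer, though blank founders are common with random integration.

1. Make fresh stain with 1 mg/ml X-gal, 5 mM each of ferricyanide and ferrocyanide, 2 mM magnesium chloride and 0.02% NP-40 at about pH 7.3. Restain any embryos not yet post-fixed at 37 °C in the dark for 24 to 48 hours, alongside positive and negative controls.
2. If you used 4% paraformaldehyde, cut future fixation to 20 to 30 minutes on ice, since it inactivates the enzyme.
3. If controls stain well but limbs stay faint, the fragment may be weak or incomplete, as H3K27ac does not guarantee activity. Try a larger fragment or targeted H11 integration.

The head staining is probably a position effect. Matching patterns in your two limbs would be encouraging, but aim for three independent embryos.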